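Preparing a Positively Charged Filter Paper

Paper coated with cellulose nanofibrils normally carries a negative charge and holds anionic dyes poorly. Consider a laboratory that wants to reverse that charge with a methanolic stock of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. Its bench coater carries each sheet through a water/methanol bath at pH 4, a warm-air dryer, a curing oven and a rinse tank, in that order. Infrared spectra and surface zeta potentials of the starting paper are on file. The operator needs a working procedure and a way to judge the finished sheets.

The choice of bath pH depends on when the cellulose is first washed. If fibrils are treated in suspension and washed before curing, pH 4 can leave essentially no silane behind. The likely reason is that silanols condense slowly at this pH and remain easy to remove. Such a process needs about 24 hours near pH 8, which gives wash resistance along with some aggregates.

On this coater, the rinse tank comes after the oven. The silane carried out of the bath stays in the paper as the solvent evaporates, and it can condense during heating. The conventional acidic bath is therefore appropriate. Raising its pH would encourage particles to form and shorten its working life.

1. Working with fume extraction, dilute the silane in water/methanol to the supplier's recommended coating concentration.
2. Adjust the bath to pH 4 with acetic acid, and stir for the recommended hydrolysis time.
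3. Wet each sheet evenly and let the excess drain. Prepare control sheets in a matching bath without silane.
4. Dry the sheets fully, so that the methanol is gone before they enter the oven.
5. Cure at 110–150 °C for one to three hours. No optimum is established, so begin with mild conditions.
6. Rinse thoroughly with water. Wash test pieces with ethanol as well, and dry them.
7. Compare their infrared spectra with those of the controls, looking for stronger bands near 2850 and 1467 cm⁻¹.
8. Measure both sets for zeta potential in the same electrolyte at the same pH.

Accept the treatment when the alkyl bands persist and the surface is positive after ethanol washing. Retention should be confirmed in this way for each new paper. These checks show that the silane remains, although they cannot tell whether it is bonded to the cellulose or deposited as polysiloxane.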